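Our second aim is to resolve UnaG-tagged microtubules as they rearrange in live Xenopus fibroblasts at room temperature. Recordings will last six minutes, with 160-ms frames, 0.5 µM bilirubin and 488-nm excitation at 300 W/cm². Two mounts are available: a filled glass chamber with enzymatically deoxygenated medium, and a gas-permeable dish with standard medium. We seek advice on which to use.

Reviewer's comment: Free gas exchange sounds gentler, but it continually replaces the oxygen that strong illumination uses. Where a label is extinguished by oxidation, that supply reduces its photon yield, and reactive by-products probably injure the specimen too.

The permeable dish should therefore give sparser microtubule images. It may also arrest movement, as happens in unprotected Cos7 cells, making a dynamic array appear static.

I favour the glass chamber. With glucose oxidase, catalase and bilirubin, UnaG continues to cycle, its off-rate falls about fivefold, and its events are brighter. Cos7 cells survive more than three hours after up to 15 minutes of this light, but tolerance in frog cells remains to be shown.

Start with fresh 560 µg/mL glucose oxidase, 400 µg/mL catalase and the proposed bilirubin. The mammalian base is phenol-red-free DMEM with 2% glucose and 75 mM HEPES at pH 8, so adjust its osmolarity while keeping strong buffering. First run a pilot that compares photon counts between mounts and follows intracellular movement for several hours, with and without illumination.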